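Read hastily, a protein that stays in water when offered a detergent phase has no lipid anchor. Yet anchored proteins can do just that when they clump, probably because the lipid is trapped inside. Unfold them first, and they cross over.

Now take malaria parasites in a mosquito gut. After paraformaldehyde fixation, one surface antibody can miss even a heavy infection, probably because its target has changed shape. In each case the thing is there, but its identifying feature is unavailable.

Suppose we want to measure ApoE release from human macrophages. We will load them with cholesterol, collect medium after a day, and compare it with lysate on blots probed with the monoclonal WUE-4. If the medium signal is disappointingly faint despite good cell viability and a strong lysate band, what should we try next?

Notice that we again depend on a single feature, in molecules with different histories. Whichever population displays it badly gets undercounted. Secreted ApoE may be our fixed parasite, and we would wrongly call these cells poor exporters.

In liver cultures, secreted ApoE can be more heavily sialylated, and WUE-4 under-detects it, perhaps through masking. In macrophages, we should suspect this and check. Unfolding won't work, because the deficit survives SDS-PAGE. Instead, take SDS-free medium and lysate, and incubate each with neuraminidase or buffer alone for an hour at 37°C. Blot the pairs together. A greater rise in medium would show that we had underestimated release, and we would then quantify only from complete digests.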